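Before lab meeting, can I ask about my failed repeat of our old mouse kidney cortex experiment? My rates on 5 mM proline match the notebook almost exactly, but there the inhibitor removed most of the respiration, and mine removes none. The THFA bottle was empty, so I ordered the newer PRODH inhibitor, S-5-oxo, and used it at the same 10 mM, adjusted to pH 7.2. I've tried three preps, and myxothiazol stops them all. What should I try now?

Reorder THFA, because the inhibitor swap is your likeliest problem. Both compounds compete with proline, but S-5-oxo's effect depends on the tissue, for reasons that aren't clear. At 10 mM it inhibits proline respiration in mouse liver mitochondria yet does little or nothing in kidney, whereas THFA works in both. Your matching rates suggest the preps are fine, and myxothiazol confirms that the oxygen uptake runs through complex III, although it doesn't identify the dehydrogenase.

I'd proceed in this order:

1. Check whether the notebook used racemic THFA or the active L form, sold as (S)-(-)-tetrahydro-2-furoic acid. Order or borrow the same one, and note the original order of additions.
2. While you wait, make S-5-oxo fresh and check it on liver mitochondria. Neutralise it on ice with dilute base and good stirring, since this lactone can open to 2-hydroxyglutarate during storage or an alkaline overshoot, even if you finish at pH 7.2.
3. If you have kidney to spare, preincubate for five minutes with 0, 5, 10 or 20 mM, then test at 1 and 5 mM proline, though it may still do little. Inhibition only at low proline points to competition, while success under your original conditions implicates the earlier stock. Include a matched salt control and a succinate run to catch nonspecific effects.
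4. When the THFA arrives, split one prep between vehicle, 10 mM THFA and 10 mM S-5-oxo, all on 5 mM proline. This is the deciding experiment. If only THFA works, as I'd expect, you have reproduced the old result and can carry on with it.
5. If neither works, assay PRODH directly in permeabilised mitochondria to remove the entry barrier. N-propargylglycine is a useful independent check, but it inactivates the enzyme gradually, so preincubate without proline.

At lab meeting, I'd say that the proline rate reproduced in three preps, that a substitute inhibitor had no effect at one dose, and that the THFA result has yet to be retested. Resistance to S-5-oxo in kidney doesn't rule out PRODH.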